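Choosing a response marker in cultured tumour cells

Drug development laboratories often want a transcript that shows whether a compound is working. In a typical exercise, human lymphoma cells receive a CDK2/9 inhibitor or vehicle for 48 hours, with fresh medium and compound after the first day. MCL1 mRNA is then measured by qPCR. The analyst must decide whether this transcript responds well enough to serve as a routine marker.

A single reading at 48 hours could discard a useful marker. In cancer cells, MCL1 mRNA can drop within hours and regain or pass its control level within a day, even while polymerase II Ser2 phosphorylation remains suppressed. In some systems, phosphorylation itself returns despite replenished drug. A normal late value therefore cannot show that the compound did nothing.

Harvest treated and vehicle cultures at 2, 4, 8, 24 and 48 hours, splitting each between qPCR and immunoblotting. Correct phospho-Ser2 for total polymerase II and express it as a fraction of the matching vehicle value. Judge the marker at the earliest harvest where that fraction has clearly dropped.

Next, compare the two curves. If both recover, inhibition may have faded. If only the RNA recovers, the transcript has stopped tracking inhibition. Either way, schedule the routine assay within the initial decline.

Rebound timing is known for few cell types, so repeat the series for each new line. Before calling the marker specific to CDK9, check it with a knockdown verified at the protein level.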